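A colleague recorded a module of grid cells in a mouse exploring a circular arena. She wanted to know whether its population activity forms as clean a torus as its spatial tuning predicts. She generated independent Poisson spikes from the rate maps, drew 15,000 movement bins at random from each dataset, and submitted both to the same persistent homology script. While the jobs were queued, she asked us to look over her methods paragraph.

The analysis treats both datasets alike, but it cannot yet rank them. In rats, random draws badly weaken the recorded torus while benefiting a plain Poisson one. Choosing the busiest bins favors the recording instead. Her verdict could thus come from the sampling line of her script.

We recommend three revisions. First, add the 15,000 movement bins with the greatest mean activity from each dataset, and give both selections equal standing in the main figure.

Second, simulate the cells again with a common rhythm. Sum cosines at the peaks of this mouse's spike spectra, rectify the sum, scale its mean to one, and multiply all rates by it. If shared oscillations explain the dependence on selection, this version should track the mouse.

Third, keep the script fixed and repeat about 20 times with fresh simulations and draws. Require two H1 bars and one H2 bar that coexist and outlast those from shuffles.

The existing evidence is limited to foraging rats, so these runs must establish whether mice behave similarly. If the ranking flips, she should report the flip as her finding.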